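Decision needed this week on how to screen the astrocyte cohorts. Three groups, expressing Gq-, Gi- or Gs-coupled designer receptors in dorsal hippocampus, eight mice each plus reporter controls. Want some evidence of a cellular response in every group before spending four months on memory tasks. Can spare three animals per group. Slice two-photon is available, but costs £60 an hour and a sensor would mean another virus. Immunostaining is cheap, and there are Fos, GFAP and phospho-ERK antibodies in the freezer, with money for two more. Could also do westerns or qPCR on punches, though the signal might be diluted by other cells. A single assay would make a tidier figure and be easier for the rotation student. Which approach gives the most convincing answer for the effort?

I'd use Fos immunostaining throughout. All three receptor types can induce astrocytic Fos, though Gi is the least certain in hippocampus.

1. Three to four weeks after injection, give your planned behavioural agonist dose to three handled mice per group, including reporter controls. Perfuse 90 minutes later.
2. Buy antibodies against the receptor tag and Sox9 or S100β, which identify cell bodies better than GFAP. Check host compatibility.
3. Count the percentage of transduced astrocytes with Fos-positive nuclei, blind, in three or four sections per mouse. Exclude neuronal Fos.

If a group is negative, test it in slices before abandoning it, using calcium for Gq or Gi and a cAMP sensor for Gs. Phospho-ERK is cheaper, but needs extra mice perfused at 15 to 30 minutes. Skip the punches.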